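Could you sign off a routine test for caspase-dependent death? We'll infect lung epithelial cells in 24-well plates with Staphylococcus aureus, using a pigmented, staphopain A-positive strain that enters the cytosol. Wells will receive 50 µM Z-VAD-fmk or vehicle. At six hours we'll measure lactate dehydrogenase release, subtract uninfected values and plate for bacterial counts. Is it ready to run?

Your conclusion comes from one subtraction, with and without a drug. Such a difference contains every contributing process that the drug touches. In neurons, for instance, the current removed by gadolinium is taken as a sodium leak, yet probably includes an opposite current that masks part of it.

In your case both candidates favour death, so the bias would be upward. Alongside host caspases you have staphopain A, a bacterial protease that causes apoptosis-like killing. Z-VAD-fmk inhibits the purified enzyme, and nobody knows how much cellular protection that explains. Your plating would miss it, as early bacterial numbers don't depend on this protease.

Before running, add protease-deficient and complemented strains. For each strain, calculate protection as 1 − (drug release / vehicle release), using your corrected values. Include later samples, out to ten hours or so, because the mutant kills slowly. Protection that survives in the mutant points to another target, but confirm with caspase-knockout cells before naming it.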